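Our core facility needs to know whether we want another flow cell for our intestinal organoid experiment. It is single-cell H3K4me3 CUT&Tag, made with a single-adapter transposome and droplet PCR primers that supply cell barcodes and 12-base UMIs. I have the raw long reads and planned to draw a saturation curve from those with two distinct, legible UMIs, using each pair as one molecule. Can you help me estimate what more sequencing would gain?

Change which reads enter the curve first. Requiring distinct UMIs could leave only around a tenth of your usable reads, plus copies that differ through error. Most dual-barcode molecules in this design repeat one UMI, probably because the strand loops back and copies its tag. The share may vary by platform, so determine yours.

1. Put both tags in the same orientation and reconcile the cell barcodes, withholding irreconcilable pairs.
2. Plot UMI edit distances alongside pairs shuffled within cells. Draw a cutoff between the peak at zero and the broad peak near 7–8, excluding nearly all shuffled pairs.
3. Use matched UMIs to correct each other, and check that those reads align once. Include them along with unmatched and single-barcode reads.
4. Define fragments by cell barcode and insertion coordinates. Repriming and sequencing errors can create extra UMI pairs, making an exhausted library look rich.
5. Subsample the retained reads at increasing depths, deduplicate each sample, and plot median fragments per cell for a fixed set of cells.

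Another flow cell is worthwhile if that curve is still climbing substantially at full depth.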